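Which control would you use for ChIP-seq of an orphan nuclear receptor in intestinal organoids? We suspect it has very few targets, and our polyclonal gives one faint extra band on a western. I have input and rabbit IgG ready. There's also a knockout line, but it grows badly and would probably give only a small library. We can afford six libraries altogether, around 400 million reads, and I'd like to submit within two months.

Use the knockout, because it reveals what your antibody's cross-reaction pulls down, which input and IgG cannot. I'd make these libraries:

1. Sequence three wild-type ChIPs at about 70 million reads each.
2. Sequence two knockout ChIPs at up to 60 million each, as complexity allows.
3. Sequence one wild-type input at 70 million.

Call peaks against input, then keep those clearly reduced in the knockout using DiffBind. Avoid a small knockout library as the MACS2 control, since default scaling shrinks your ChIP to match and loses peaks.

Start expanding the knockout now, pooling harvests and using a low-input library kit. If material is still short after a month, make one knockout library and a fourth wild type, then confirm the top sites by knockout ChIP-qPCR.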